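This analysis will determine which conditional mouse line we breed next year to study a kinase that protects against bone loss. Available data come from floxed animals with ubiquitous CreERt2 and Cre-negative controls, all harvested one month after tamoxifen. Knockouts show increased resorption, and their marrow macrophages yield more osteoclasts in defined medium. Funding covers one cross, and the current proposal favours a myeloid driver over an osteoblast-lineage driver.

Deletion preceded harvest by a month, so the cultured cells differ in past environment as well as genotype. Because that environment could account for the full effect, the existing cultures will not count in favour of the myeloid driver.

The decision will rest on macrophages from tamoxifen-naive mice of both genotypes. Each preparation will be split between vehicle and 4-hydroxytamoxifen before RANKL, starting at 300 nM for 72 hours. Analysis will require good viability and efficient deletion by genomic qPCR.

The primary outcome will be TRAP-positive multinucleated cells at submaximal RANKL. Secreted TRAP and hydroxyapatite resorption will be secondary outcomes, and M-CSF alone will be the negative control. We will estimate the Cre-positive treatment difference minus the Cre-negative treatment difference, with a 95% confidence interval across donors.

Reproduction of the earlier increase will select the myeloid cross. An interval near zero that excludes that increase will select the osteoblast-lineage cross, as a test of one plausible outside source. It will not exclude early progenitor or niche-dependent roles. An inconclusive interval will prompt further preparations before breeding.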